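A quick look at a brighter free-DNA band on a gel suggests that a small molecule has made a protein let go of its binding site. That can be wrong. The molecule may only prevent protein and DNA from precipitating together, which brightens the same band.

Abundant HIV structural protein in culture fluid can mislead too. A drug that blocks assembly can raise it while particles dwindle, probably because loose protein escapes and is detected equally well. Neither readout reveals which process supplied it.

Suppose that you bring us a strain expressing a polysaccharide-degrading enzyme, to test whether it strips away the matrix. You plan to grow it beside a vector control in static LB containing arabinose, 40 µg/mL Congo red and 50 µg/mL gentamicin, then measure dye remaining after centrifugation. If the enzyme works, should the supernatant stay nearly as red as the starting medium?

That expectation holds only if the signal has a single source. With a second, removing the first leaves a residue that looks like failure. Your depleted dye, like the viral protein, comes in two forms, and as on the gel, solubility is involved. Gentamicin can precipitate Congo red, sending it into the pellet even without matrix. Expect the supernatant to be paler than binding alone would make it, so that an effective enzyme could seem weak. The size of the loss is not established, and a cell-free tube may not reproduce it.

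We ask users to grow overnights with gentamicin, then spin them down and resuspend in drug-free LB. Leave the antibiotic out of the enzyme cultures, vector cultures, dye-free cultures and cell-free dye reference. Before booking, incubate and centrifuge the final medium, with its arabinose. It should keep its absorbance at 490 nm and leave no red deposit.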